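A veterinary researcher would naturally assume that normal-looking horse skin injected with saline is undamaged. However, the preparatory shave and scrub can leave microscopic ulceration lasting days. With the control biopsies already inflamed, injury from a test formulation can pass unnoticed.

A yeast biologist might equally trust D-serine, which cannot replace the nutrient L-serine, as a control for the nutrient's effect on lifespan. At high doses it too extends survival, for reasons unknown, and the nutrient's benefit is understated. Each investigator measures from a zero that the control itself has shifted.

**Worked case**

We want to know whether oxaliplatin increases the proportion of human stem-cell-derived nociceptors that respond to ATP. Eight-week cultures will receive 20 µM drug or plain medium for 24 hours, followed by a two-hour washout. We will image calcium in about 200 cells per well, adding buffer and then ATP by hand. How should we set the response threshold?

The obvious yardstick is a dummy treatment, and any activity it causes is charged against the real one. Buffer lacks agonist, as D-serine lacks nutritional value, but like skin preparation it involves physical disturbance. Oxaliplatin-treated nociceptors can respond to that disturbance even after washout. If just a tenth do, the buffer mean plus three standard deviations reaches roughly the height of a full response. ATP responders drop out, which would hide any increase or exaggerate a real decrease, a likely outcome here because this dose can depress responses of the ATP receptor P2X3.

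The threshold must follow local noise without following real signals. For each addition, record about 10 seconds of baseline and 35 seconds of response, and subtract baseline from the smoothed peak. Before comparing treatments, place a constant, C, above the pooled buffer noise of untreated wells and below clear agonist responses. Score ATP responses in each well using:

cutoff = min(buffer mean + 3 SD, C)

Check that modest changes in C preserve the conclusion, and report buffer responses exceeding C separately as mechanical sensitivity.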